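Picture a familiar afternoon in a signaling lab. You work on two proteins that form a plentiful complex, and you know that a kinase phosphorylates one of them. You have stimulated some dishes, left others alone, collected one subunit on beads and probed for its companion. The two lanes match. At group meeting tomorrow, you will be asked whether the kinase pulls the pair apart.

Those lanes arise from an antibody that gathers its subunit from all over the cell, whether or not a kinase is attached. Each band is therefore an average. Multiply the fraction of complexes on the kinase by the proportion of those that come apart, and you have the drop to expect. One in two hundred, with half coming apart, gives a quarter of a percent. You will never see that.

So put the kinase on the beads. Take an antibody that recognizes it whether active or inactive, use plenty of lysate, and probe for kinase, substrate and companion, alongside IgG and input lanes. Now divide companion by substrate. If stimulation lowers that number while substrate per kinase stays put, the bound complexes differ in composition. If both subunits drop in step, the kinase just holds fewer complexes.

The evidence behind this is narrow, so check yours with an inhibitor, and remember that a preference for unpaired substrate can look the same. You also need binding that survives washing. And if altered complexes pile up after release, your original bait serves well.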